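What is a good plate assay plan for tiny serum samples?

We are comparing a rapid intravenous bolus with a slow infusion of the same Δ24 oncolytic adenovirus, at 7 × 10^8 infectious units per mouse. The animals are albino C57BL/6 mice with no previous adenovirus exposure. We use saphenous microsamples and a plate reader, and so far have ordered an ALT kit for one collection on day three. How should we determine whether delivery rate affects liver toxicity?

Collect blood twice from every group, once at around 12 hours and once at 48–72 hours. Early enzyme release tracks the destruction of Kupffer cells, the resident liver macrophages, most likely by incoming capsids. It may be over by day three, making two different treatments look equally harmless. Later damage is associated with viral gene expression in the liver and can become severe, so a reassuring early plate is also insufficient.

1. Start with a pilot against vehicle at 6, 12, 24, 48 and 72 hours, staggering animals to respect blood volume limits. Twelve hours has limited support and is not a proven peak. Some Δ24 vectors raise enzymes only early in BALB/c mice, but labs report differing late outcomes, and C57BL/6 Kupffer cells take up less virus. Retain an early and a late collection whatever you find.
2. Give each delivery method its own vehicle group, sampled on the same schedule.
3. Write down particle doses beside infectious units, since matching infectivity does not guarantee matching capsid load.
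4. Set humane endpoints before dosing. Look for lethargy, prostration and bluish extremities 10–30 minutes after injection, as these pass quickly, and continue monitoring for 72 hours.
5. Order AST and LDH kits too. ALT and AST report hepatocyte injury, while LDH is a nonspecific indicator of Kupffer cell death. ALT by itself may hide early differences. Avoid hemolysis, which raises AST and LDH.
6. Do any reporter imaging separately, and do not treat brightness as a toxicity score.
7. For each collection, run one-way ANOVA. Use Tukey's test to compare the delivery groups, or Dunnett's test for comparisons with a shared vehicle control.
8. Read the enzymes alongside body weight and clinical signs. If feasible, confirm Kupffer cell loss by flow cytometry in a separate 12-hour cohort.

Your conclusion will apply to a first dose in these mice. Repeat doses behave differently, and human adenoviruses replicate poorly in mice, so normal late values cannot establish patient safety.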